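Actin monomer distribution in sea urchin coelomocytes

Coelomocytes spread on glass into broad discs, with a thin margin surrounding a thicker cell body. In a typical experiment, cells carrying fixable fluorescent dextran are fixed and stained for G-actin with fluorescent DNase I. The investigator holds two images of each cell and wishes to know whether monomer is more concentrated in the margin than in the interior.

Dividing DNase I by dextran removes the effect of thickness, but still counts probe bound to pointed ends and mitochondria. The essential control is to measure this signal, region by region, in cells emptied of soluble actin before fixation.

1. Set up two sister groups of roughly twelve cells per condition, and repeat with independent preparations.
2. Fix the first, dextran-loaded group in formaldehyde, then permeabilize it.
3. Extract the second group alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol. Match seawater osmolarity, about 1000 mOsm, with salts and sucrose. Wash once and fix.
4. Label both with 5 µg/mL DNase I, use identical imaging settings, and subtract background. Mask nuclei, whose DNA binds the probe.
5. In the first group, mask pixels with negligible dextran. Calculate R = DNase I/dextran by region, and E = R(margin)/R(interior) for each cell.
6. Calculate each region's residual fraction, f = mean DNase I in the second group / mean DNase I in the first. Dextran is lost on extraction and plays no part.
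7. Report f with E. A greater interior f means E is probably too small, while a greater marginal f means enrichment may be artifactual. In growth cones, the organelle-rich center appears to retain more, but that narrow evidence cannot settle the matter for coelomocytes.
8. Estimate soluble signal as R × (1 − f), bootstrapping both groups. Give uncorrected values too, since this adjustment is unvalidated and assumes complete monomer removal with other sites intact.

Check the dextran by imaging one fixed cell before and after permeabilization. An even loss of around a fifth is harmless, but uneven loss distorts E. A turnover-dependent gradient should also flatten after six minutes in 500 nM jasplakinolide. The results are relative and do not identify the polymerization-competent pool.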